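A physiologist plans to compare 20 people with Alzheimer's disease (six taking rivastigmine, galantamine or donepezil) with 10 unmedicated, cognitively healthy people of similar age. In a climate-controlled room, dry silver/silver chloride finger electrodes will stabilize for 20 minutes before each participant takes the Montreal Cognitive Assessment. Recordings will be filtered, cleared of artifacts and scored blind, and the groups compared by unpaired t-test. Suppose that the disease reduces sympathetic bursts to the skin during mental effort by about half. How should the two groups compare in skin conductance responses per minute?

Each sufficiently large sympathetic burst to the fingers produces a skin conductance response, so halving the bursts should roughly halve the count, provided that bursts are converted into detectable responses similarly in both groups.

Medication is one difference that cannot cancel, because only patients take it. Sweat glands are driven by acetylcholine, and cholinesterase inhibitors can increase sweating. At the gland, however, they mainly enlarge and prolong the response to a burst that has already occurred. They could lift some small responses above the scoring threshold, and central effects might add a few bursts, but only six of the 20 patients are exposed. If the other 14 respond at half the control rate, those six would need about 2.2 times the control rate, more than four times their untreated rate, to erase the difference. That is implausible at therapeutic doses. Even complete normalization in all six would leave the patient mean at 65% of the control mean.

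Electrode contact might also fail to cancel. Dry electrodes depend on moisture accumulating beneath them, so people who sweat less could lose more small responses below threshold, exaggerating the deficit. To rival the disease effect, this would have to hide a large share of responses selectively in patients. Similar ages, a controlled climate and 20 minutes of stabilization make that unlikely, and counts are less sensitive to contact than amplitudes are.

The Alzheimer's group should therefore show fewer skin conductance responses per minute, roughly half the control rate or slightly more. If controls averaged six per minute, for example, patients would average about three to four. The t-test has a reasonable chance of detecting this, depending on the spread between individuals. Reporting the 14 patients not taking these drugs separately would show any dilution by medication, which is unlikely to change the direction of the result.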